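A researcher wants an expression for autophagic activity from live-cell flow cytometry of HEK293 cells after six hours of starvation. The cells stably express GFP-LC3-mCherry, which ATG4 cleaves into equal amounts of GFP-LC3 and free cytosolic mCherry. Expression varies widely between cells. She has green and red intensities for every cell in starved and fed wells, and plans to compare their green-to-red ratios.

Let E be a cell's reporter expression, g the fraction of GFP still fluorescent, and m the fraction of mCherry remaining. With instrument constants a and b, green = aEg and red = bEm. Their ratio is (a/b)(g/m), so expression cancels.

When mCherry remains attached to LC3, it accompanies GFP into lysosomes and is degraded. Then m can fall almost as far as g within six hours, concealing flux, and each channel needs its own score against an LC3-free control.

Here, cleavage leaves mCherry in the cytosol, so LC3 does not carry it to lysosomes. Bulk cytosolic turnover is comparatively slow, making m approximately constant. It follows that

Q = (green/red, starved)/(green/red, fed) ≈ g(starved)/g(fed).

Her planned ratio is therefore appropriate. Gate live, single, reporter-positive cells, calculate green/red per cell, and divide each starved well's median by the same-plate fed median. The fractional loss of GFP-LC3 signal is 1 − Q.

Reports of mCherry stability vary, so check in the existing files that red holds steady, and confirm that bafilomycin A1 largely prevents the green loss.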